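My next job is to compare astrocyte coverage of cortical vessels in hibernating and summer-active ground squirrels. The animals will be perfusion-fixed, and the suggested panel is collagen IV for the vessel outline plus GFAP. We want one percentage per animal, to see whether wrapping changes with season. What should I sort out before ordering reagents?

I need an outline that doesn't skip vessels. Perfusion-fixed adult rat cortex very often lacks clear collagen IV staining on GFAP-rich segments, even after pepsin. Squirrels may differ, so I'll check both seasons against an unbroken endothelial marker. If stretches drop out, I'll try masking on an independent label. I can't just grab tomato lectin or fluorescent gelatin: in mice, the former misses vessels and the latter cuts GFAP-positive area. I'll order for a pilot and adopt a label only after confirming continuity and intact GFAP staining in squirrels.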